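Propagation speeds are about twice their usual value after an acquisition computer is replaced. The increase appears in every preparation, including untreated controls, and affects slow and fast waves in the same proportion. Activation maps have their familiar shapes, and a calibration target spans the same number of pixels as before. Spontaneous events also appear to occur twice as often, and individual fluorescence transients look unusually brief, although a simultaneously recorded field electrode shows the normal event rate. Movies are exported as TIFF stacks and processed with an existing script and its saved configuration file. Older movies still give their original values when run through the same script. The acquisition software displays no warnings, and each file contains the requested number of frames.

The camera is probably acquiring at half the frame rate your script assumes, making everything appear twice as fast. Time a 1,000-frame acquisition and count exposure pulses on the electrode digitizer.

- If pulses arrive at half the expected rate, a setting probably reset. Restore the frame rate, exposure, binning, readout and trigger settings.
- If pulses arrive at the expected rate but outnumber saved frames two to one, disable frame averaging or skipping, then check the camera connection and disk speed.

Reprocess affected movies using the measured interval in a separate configuration file, keeping the original for older data. If timestamps are missing, recover the interval by aligning events with the electrode trace. The data should be salvageable, although the fastest waves may be undersampled.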